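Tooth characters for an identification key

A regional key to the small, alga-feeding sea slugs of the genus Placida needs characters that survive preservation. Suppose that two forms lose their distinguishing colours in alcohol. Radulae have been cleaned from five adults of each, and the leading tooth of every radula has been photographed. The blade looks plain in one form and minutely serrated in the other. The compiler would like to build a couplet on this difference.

Before writing the couplet, find out whether one animal could fit both halves. In the related genus Elysia, a single radula can bear smooth and denticulate teeth, and an old descending tooth may have denticles that the leading tooth lacks. Evidence for this is limited, so Placida needs its own check.

Lay each radula on its side and number the teeth outward from the leading tooth. Use scanning electron microscopy, since light optics can miss fine denticles. Photograph the full edge of every accessible, fully formed tooth in both limbs, continuing to the end of the descending limb even if the first teeth agree. Record each by position as denticulate, smooth or unscorable. Tilt the stage before accepting smooth, and treat hidden, dirty or broken edges as unscorable. Then tabulate denticulate teeth out of scorable teeth for each limb of each animal.

If any radula carries both states, describe and illustrate that variation, and support the couplet with other characters, such as tooth tip shape or reproductive anatomy. The edge alone would misdirect users.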